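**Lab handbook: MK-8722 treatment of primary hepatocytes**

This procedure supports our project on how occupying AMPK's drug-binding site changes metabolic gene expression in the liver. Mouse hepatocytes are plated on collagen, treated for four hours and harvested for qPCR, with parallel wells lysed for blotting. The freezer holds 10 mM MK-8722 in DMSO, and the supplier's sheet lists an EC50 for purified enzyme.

1. **Run a series from 0.1 to 10 µM for four hours in the experimental medium.** Enzyme EC50 values vary too widely to set cellular doses, and the window known from brief treatments of other cells may shift in hepatocytes.
2. **Include vehicle and phenformin wells.** They show what baseline and energy stress look like.
3. **Probe phospho-ACC, phospho-raptor and phospho-Thr172.** The first two report AMPK output. A rise in the third warns of stress, though phosphatase protection can also cause it.
4. **Adopt the smallest dose with strong substrate bands and Thr172 close to vehicle.** This step matters most. Excess drug adds little substrate phosphorylation but can compromise mitochondria, so AMP-driven effects enter the qPCR results.
5. **Default to about 1 µM if cells are too scarce to titrate.** Dilute the stock tenfold in DMSO, then 1:1,000 into medium. Match the resulting 0.1% DMSO in controls.
6. **Resolve doubts by measuring respiration.** Viability can miss mitochondrial impairment, and deleting AMPK removes both direct and indirect activation.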